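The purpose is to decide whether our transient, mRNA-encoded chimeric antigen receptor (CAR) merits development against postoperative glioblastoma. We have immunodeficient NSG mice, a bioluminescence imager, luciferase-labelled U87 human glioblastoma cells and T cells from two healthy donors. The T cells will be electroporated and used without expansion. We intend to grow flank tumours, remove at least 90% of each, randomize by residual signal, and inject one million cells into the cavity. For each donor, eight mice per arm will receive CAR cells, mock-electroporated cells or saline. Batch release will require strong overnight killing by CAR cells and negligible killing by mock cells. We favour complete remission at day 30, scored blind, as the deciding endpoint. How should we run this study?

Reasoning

How long will these cells actually carry the CAR? Electroporated mRNA decays and is diluted by division, so expression should be largely gone within a week. The T cells themselves can persist in NSG mice, leaving about three weeks before scoring in which CAR and mock cells are much alike.

Could they clear tumour during that time? They retain their native T cell receptors, and U87 is not matched to either donor. If even 1% recognize its foreign HLA, the dose places ten thousand reactive cells beside a small remnant. Seven doublings would make that over a million, and unexpanded cells have ample capacity to divide. Both T cell arms could therefore reach remission by day 30, concealing a real CAR benefit. The saline arm would expose this, but could not recover the lost comparison.

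Does the release test exclude that? No, because rare alloreactive cells need days to activate and multiply. Negligible killing overnight is entirely compatible with rejection several weeks later, and its strength may differ between donors.

Might surgery alone produce the remissions? Some, perhaps, but randomizing by residual signal balances that chance and saline measures it. Could wound fluid or poor perfusion dim the luciferase signal? Yes, although that should affect all arms similarly, so a concurrent comparison remains fair. The endpoint is still my concern. With eight mice per arm, even eight remissions against five would not reach conventional significance within a donor, whereas repeated measurements would capture earlier killing.

I would keep the arms and randomization but change the deciding endpoint to tumour burden over the first seven to ten days, imaging every two days and comparing CAR with mock within each donor, relative to postoperative baseline. Continue imaging through day 30, scored blind, to assess regrowth as a secondary outcome. I consider late donor rejection of the tumour a substantial risk, though not a certainty, and equal remission rates at day 30 should not by themselves end development.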